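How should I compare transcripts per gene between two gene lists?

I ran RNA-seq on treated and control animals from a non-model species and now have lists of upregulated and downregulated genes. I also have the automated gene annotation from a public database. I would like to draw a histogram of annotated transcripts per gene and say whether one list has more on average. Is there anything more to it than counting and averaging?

Best answer: First find out where the counts stop, because an automated annotation may keep only so many transcripts per gene. Count distinct transcript IDs for each gene in the whole, unfiltered file and tabulate every value. If the tail dwindles to a few scattered high counts, keep all your genes.

An abrupt stop at a low or round number suggests a cap, especially if genes accumulate there. Ensembl's Atlantic salmon annotation (release 112) stops at ten, although the cause is unconfirmed. Long reads or an independent annotation can show whether your top genes have more.

With a cap, the highest value means "this many or more". Averaging it as exact shortchanges the isoform-rich list most and usually shrinks the difference. Label the last histogram bin accordingly, report each list's fraction in it, and remove those genes from both lists and any background before averaging. These means describe only genes below the cap and are not necessarily less biased.

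Then run a permutation Wilcoxon test, shuffling list labels within expression bins, once without the top genes and once with them tied. If the conclusions disagree, say that the answer depends on uncertain counts.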